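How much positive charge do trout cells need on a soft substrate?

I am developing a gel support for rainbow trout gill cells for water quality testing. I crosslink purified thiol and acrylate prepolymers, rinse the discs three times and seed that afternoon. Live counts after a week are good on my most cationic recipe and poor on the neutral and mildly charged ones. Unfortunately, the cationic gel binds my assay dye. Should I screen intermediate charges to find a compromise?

Best answer: Your neutral recipe may work once the cured discs are purified. Quick rinses probably leave residues that hinder cells, and high charge can conceal this, so your screen could mislead. Dialyze half the discs of each recipe against plenty of water for several days, replacing it daily. Disinfect, wash and equilibrate these and the rinsed discs identically, then seed together. Divide cationic by neutral live density for each preparation. If neutral recovery brings that ratio near one, drop the charge. Evidence from mammalian culture is narrow, so let this comparison decide for trout.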